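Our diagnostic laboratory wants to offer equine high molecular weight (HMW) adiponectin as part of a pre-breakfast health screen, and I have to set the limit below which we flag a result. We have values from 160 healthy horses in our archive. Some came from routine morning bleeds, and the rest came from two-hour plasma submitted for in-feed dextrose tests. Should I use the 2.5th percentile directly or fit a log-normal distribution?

Which samples you include needs settling first. Two hours after dextrose, HMW adiponectin typically runs some 20–50% above its resting level, although total adiponectin seems to hold steady. Including those values could push your limit upwards and flag healthy horses screened before breakfast.

1. Recover the feeding history for each sample. Keep those drawn before any test meal, grain or lush grazing, with hay and concentrates withheld for at least three hours.
2. Replace post-test and undocumented results with stored pre-meal plasma or fresh resting samples, or exclude them. Do not scale them down, since roughly one horse in three has no rise and insulin is a poor guide to which.
3. Estimate the 2.5th percentile and its confidence interval from the resting values. Aim for at least 120 horses for the direct method.
4. Print the same collection conditions on the submission form. Decline to interpret post-test samples against this limit, because a low horse could appear normal.

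The effect of syrup tests is unknown, so request blood taken before those too.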